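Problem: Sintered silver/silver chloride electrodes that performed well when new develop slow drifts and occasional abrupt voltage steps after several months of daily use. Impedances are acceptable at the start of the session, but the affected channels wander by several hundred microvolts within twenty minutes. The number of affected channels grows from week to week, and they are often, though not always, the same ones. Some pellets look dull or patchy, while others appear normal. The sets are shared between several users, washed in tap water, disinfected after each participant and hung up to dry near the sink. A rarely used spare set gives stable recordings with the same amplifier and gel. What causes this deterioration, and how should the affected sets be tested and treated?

The likeliest cause is surface contamination from dried gel and tap water deposits, followed by chemical damage from disinfectant or prolonged soaking. Moisture corroding the pellet's wire junction would explain failures in normal-looking electrodes. All can destabilise potentials despite acceptable impedance.

Record for 30 minutes in 0.9% saline alongside the spares, DC-coupled if possible, using a good reference. Clean with warm water, mild detergent and a soft brush, rinse in distilled water, and retest.

- Electrodes that now match the spares were contaminated and can be reused.
- Persistent drifters may recover with light polishing, if the manufacturer permits. Don't rechloride them.
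- Replace any that still drift, or jump when you flex the lead.

To prevent recurrence, have everyone wash promptly, time the disinfection, finish with distilled water and dry sets away from the sink, connectors uppermost.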